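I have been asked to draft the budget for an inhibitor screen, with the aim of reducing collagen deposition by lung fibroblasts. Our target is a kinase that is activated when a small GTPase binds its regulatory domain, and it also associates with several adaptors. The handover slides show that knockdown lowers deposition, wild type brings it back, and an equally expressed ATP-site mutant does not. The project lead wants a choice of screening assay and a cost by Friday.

Screening for catalytic inhibitors makes sense if deposition needs catalysis, and our only support for that is one mutant that failed. Its substitution could have shifted the kinase's conformation or loosened an adaptor without affecting expression. If the protein works as a scaffold here, we could pay for potent inhibitors that leave collagen unchanged. I will budget a small validation stage first.

Above all, I need a way of silencing the enzyme from outside the ATP pocket, since another pocket mutant could carry the same flaw. I will choose a single residue that directly touches the GTPase, avoiding motifs that pack domains together or maintain autoinhibition. I will also order a fragment with the kinase domain removed and the adaptor-binding region complete.

We will deplete the endogenous kinase through its untranslated region and express these constructs, wild type and the original mutant at matched levels, with an empty-vector control. Then we will measure each variant's activity after stimulation, in a background lacking the kinase and preferably in our fibroblasts as well. I want one table showing activity next to collagen deposition.

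If any inactive variant restores deposition, that outweighs the original failure. Before acting on it, I will look hard for leftover activity, since the GTPase-contact mutant could still phosphorylate a few substrates unnoticed. Rescue by the fragment in knockout cells would strengthen the case. I would then recommend pursuing removal of the protein or disruption of an interaction, with co-immunoprecipitation to test whether the failing mutant really loses an adaptor.

If all the routes fail to rescue, a catalytic requirement is still not proved, but an activity screen becomes a reasonable bet.

Friday's draft will cost both stages and make the screen conditional on the first. It will state that we do not yet know whether deposition depends on kinase activity.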